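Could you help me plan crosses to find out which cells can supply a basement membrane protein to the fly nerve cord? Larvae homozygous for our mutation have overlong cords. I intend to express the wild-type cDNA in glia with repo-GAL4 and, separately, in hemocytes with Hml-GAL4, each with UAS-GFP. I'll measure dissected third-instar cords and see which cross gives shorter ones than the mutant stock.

Give each driver its own baseline, made of homozygous mutants with one copy of that exact driver chromosome and UAS-GFP, but no cDNA. A driver chromosome can lengthen a mutant cord by itself, enough to hide substantial shortening. Against your plain stock, a tissue that supplies useful protein could therefore seem to supply none, and you could pick the wrong source.

Match stage and imaging, then calculate baseline mean minus rescue mean for each driver, with a confidence interval. Conclude that expression from a driver shortens the cord when its own interval lies above zero.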